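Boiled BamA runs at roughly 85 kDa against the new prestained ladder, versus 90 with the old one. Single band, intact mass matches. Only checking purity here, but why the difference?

It's almost certainly the ladder. The attached dyes alter how prestained markers migrate, so their stated sizes are approximate and vary with brand, lot and gel buffer. A 5 kDa difference at this size is ordinary, and with a single band and a matching intact mass, your BamA is fine. Just note which ladder you used, and run an unstained one if you ever need a better size estimate.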